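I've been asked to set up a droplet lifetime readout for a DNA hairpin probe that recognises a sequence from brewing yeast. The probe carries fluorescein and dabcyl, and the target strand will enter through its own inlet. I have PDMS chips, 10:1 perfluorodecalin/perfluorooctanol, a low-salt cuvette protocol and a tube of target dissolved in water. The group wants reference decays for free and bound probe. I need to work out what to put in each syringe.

My first instinct is to copy the cuvette protocol, but I shouldn't. There is a fluorescein/dabcyl hairpin whose decay is distorted by low salt in droplets with this very carrier, although in a cuvette it reads the same at low salt and at 150 mM NaCl. So even a careful cuvette salt series wouldn't protect me. I could end up filing a droplet effect as the reference decay of the free probe. For that hairpin, 150 mM NaCl removes the distortion, which gives me my starting point.

First, I'll make 25 mM Tris, pH 7.5, containing 150 mM NaCl and 0.2 mM MgCl2, and use the probe at 1 µM.

Second, the target has to go into that buffer too. Left in water, it would dilute the salt whenever the streams met.

Third, I'll confirm that the probe still binds its target, because salt can alter binding.

Fourth, mine is a different sequence, and I can't assume that either the problem or the fix carries over. I'll equilibrate a single batch of folded probe, put some in a cuvette and run the rest as droplets, recording both repeatedly on the same instrument. If lifetimes or amplitudes differ by more than the scatter among repeats, the format is affecting my assay, and I can't treat those values as the probe's own.

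Should the assay need less salt, I'll make that comparison in the lower-salt buffer. If the decays disagree there, my first move will be to try a surfactant made to keep biomolecules away from the interface. That may or may not help, so I'd have to compare the two formats again afterwards.

Tomorrow I'll mix the 150 mM buffer, move both DNAs into it and start with the divided sample.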